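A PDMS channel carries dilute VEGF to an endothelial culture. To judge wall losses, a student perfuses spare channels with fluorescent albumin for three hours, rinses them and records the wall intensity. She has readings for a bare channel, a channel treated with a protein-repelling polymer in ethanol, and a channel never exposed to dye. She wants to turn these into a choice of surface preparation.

Apply 0.5 wt% Lipidure-CM5206 from 1:9 (v/v) ethanol/chloroform in a fume hood, then dry to constant mass.

Wall intensity is approximately I = B + kΓ, where B is background, Γ is bound protein and k depends on imaging settings. At fixed settings, (I_coated − B)/(I_bare − B) therefore equals Γ_coated/Γ_bare.

This ratio falls only if polymer stays on the wall. Ethanol scarcely swells PDMS, so the ratio can remain near one. Chloroform swells it, and shrinkage probably locks the chains in, giving blocking that outlasts ethanol washing and heat. That mechanism is inferred, so measure the ratio yourself.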